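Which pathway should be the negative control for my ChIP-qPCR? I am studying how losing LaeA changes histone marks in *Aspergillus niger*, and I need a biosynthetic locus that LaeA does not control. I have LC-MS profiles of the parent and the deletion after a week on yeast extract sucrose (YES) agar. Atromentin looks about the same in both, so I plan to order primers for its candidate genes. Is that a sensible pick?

Atromentin is a poor pick, because its production requires LaeA on Czapek yeast autolysate (CYA) agar. YES bypasses that requirement by an unknown mechanism, and it does the same for asperrubrol and JBIR86. Your profiles show only that LaeA is dispensable on YES, so your control could turn out to be a target.

Rebuild the shortlist before buying primers. Grow replicates of both strains on CYA for seven days in the dark at 25 °C. Take three plugs per plate, extract with ethyl acetate, dichloromethane and methanol, then dry the extracts and inject them in methanol. Keep candidates that are clearly present and unchanged on both media. Discard those that rise or fall, and treat those missing from both strains as untested.

Next, check that each candidate's transcripts are steady under the exact conditions you will use for chromatin. This matters especially if you harvest from broth, where atromentin may not appear at all. The bypass has been described in only one strain background, and your CYA plates will show whether yours shares it.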